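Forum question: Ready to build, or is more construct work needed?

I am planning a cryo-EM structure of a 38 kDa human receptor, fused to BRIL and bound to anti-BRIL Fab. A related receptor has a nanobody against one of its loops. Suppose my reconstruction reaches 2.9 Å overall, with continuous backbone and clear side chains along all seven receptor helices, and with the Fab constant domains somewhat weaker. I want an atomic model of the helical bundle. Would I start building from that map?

Best answer: Extra mass helps align a small membrane protein most when it is rigidly attached. In human MTCH2, even a carefully designed fusion gives clear BRIL density and a target too blurred to model. That outcome is the reason to graft in a relative's nanobody-binding loop and enlarge the nanobody with NabFab. Your map, however, would show side chains throughout the receptor itself, so neither a moving fusion nor a restless target is hiding what you need. Keep the BRIL construct, build the seven helices and refine the model as usual.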